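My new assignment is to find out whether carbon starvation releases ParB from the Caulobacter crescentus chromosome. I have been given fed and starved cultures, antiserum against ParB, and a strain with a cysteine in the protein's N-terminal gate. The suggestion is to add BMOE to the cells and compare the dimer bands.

I cannot equate a closed gate with bound protein. In Bacillus subtilis, ParB concentrated at parS barely cross-links at the gate, apparently because hydrolysis leaves it open, while hydrolysis mutants close even without parS. Caulobacter would need its own test, so I will measure association directly. I will run ChIP-qPCR on native ParB, comparing recovery relative to input at parS, its flanks and a distant locus. For relative totals, I will integrate background-subtracted ChIP-seq signal over the whole enriched region, ideally with a spike-in, and check by imaging foci.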